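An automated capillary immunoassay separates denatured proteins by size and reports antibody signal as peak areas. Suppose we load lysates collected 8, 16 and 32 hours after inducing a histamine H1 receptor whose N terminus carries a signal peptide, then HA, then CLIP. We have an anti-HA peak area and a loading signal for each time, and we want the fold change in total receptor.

Let M be mature, N-glycosylated receptor, I immature receptor and L loading. Normalized signal is proportional to (aM + bI)/L, where a and b are detection efficiencies. As maturation varies, this tracks the total only if a equals b. For anti-HA, a can approach zero despite denaturation, even when M predominates.

Therefore use anti-SNAP/CLIP, which recognizes both forms. Identify M as the slower peak replaced by a faster one when tunicamycin accompanies induction, then calculate (mature area + immature area)/L after subtracting background. Evidence for the HA failure is limited, so compare both antibodies on identical lysates.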